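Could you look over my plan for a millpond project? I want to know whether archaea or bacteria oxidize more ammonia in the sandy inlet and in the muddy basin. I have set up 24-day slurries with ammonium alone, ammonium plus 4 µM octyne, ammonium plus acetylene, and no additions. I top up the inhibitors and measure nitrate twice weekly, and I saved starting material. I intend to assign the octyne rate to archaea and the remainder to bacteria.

Make that subtraction conditional on showing that octyne worked in each sediment. Even with top-ups, bacteria can keep anywhere from a tenth to over half of their activity, and you would credit all of it to archaea.

Quantify both groups' amoA genes in your starting material and in every treatment on day 24. If bacterial copies rise under octyne while nitrate accumulates, treat inhibition as incomplete. Plentiful archaea are no reassurance, particularly if they grow equally well under acetylene.

Where bacteria escape, fit a growth model with ammonium-saturating rates to the nitrate and gene counts from all four treatments, keeping sand and mud separate. Multiply the bacterial rate by a factor fixed at one without inhibitor, fixed at zero with acetylene, and estimated under octyne. Integrate each group's uninhibited rate to get its share.

The evidence for this failure comes from gene counts and modeling, and its cause is untested, so try several doses on spare slurry. Until you have verified inhibition, report "octyne-resistant nitrification" and say that it may include bacteria.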